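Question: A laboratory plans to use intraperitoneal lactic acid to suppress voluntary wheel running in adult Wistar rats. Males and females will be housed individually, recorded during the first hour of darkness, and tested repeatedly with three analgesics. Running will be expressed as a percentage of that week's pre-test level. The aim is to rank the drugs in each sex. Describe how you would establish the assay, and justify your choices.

Model answer: The design needs an imposed deficit to be comparable across groups and reversible across sessions. Expressing results as percentages secures neither. A more sensitive group suffers a deeper deficit, which weak treatments may fail to reverse, and a reference value that is reset each time absorbs any lasting decline.

If one sex is more sensitive to acid, the weaker analgesics could appear useless in that sex, and drugs tested late could be ranked in animals that never recovered.

There is reason to suspect this. In young Fischer 344 rats, similar depression of maximal self-stimulation rate can require 5.4% acid in males but only 1.8% in females. Females given 5.4% once can almost cease responding and remain below baseline for at least two weeks, although evidence for this is scant. The cause is unknown and laboratories report mixed results, so Wistar running needs its own check.

I would record stable original baselines, then give ascending concentrations to a few rats of each sex, starting low. I would select concentrations producing similar, partial suppression and confirm reversibility with ketoprofen. Drugs would be counterbalanced, each retest would await return to the original baseline, and rankings would be reported separately by sex with their concentrations.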